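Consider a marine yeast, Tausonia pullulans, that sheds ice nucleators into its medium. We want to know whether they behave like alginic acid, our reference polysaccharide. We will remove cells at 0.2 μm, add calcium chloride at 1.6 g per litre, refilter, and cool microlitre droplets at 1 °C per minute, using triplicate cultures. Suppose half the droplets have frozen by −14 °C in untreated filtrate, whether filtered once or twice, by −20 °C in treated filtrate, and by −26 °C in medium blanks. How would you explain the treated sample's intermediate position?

Calcium cross-links alginate into aggregates that a filter can retain. Because a second filtration alone changes nothing, we attribute the 6 °C drop to the calcium treatment. The added salt, roughly 14 mM, depresses freezing by less than 0.1 °C, far too little to account for it. Each droplet freezes on its most effective nucleator, so depleting these shifts freezing colder, while any survivors keep it warmer than the blank. Those survivors could be incompletely precipitated material or a second, calcium-insensitive type, which the medians cannot distinguish. We therefore explain the intermediate position as partial removal: much of the activity responds to calcium as alginic acid would, while some nucleators remain in the filtrate.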